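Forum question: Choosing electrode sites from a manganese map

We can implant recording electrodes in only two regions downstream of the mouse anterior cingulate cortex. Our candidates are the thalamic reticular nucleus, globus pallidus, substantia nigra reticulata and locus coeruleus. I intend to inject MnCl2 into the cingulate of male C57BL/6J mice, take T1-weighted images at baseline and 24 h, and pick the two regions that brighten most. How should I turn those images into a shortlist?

Best answer: Add a scan at 6 h before you rank anything. After cingulate injection in these mice, the reticular nucleus and locus coeruleus enhance early and fade by 24 h, whereas the pallidum and nigra keep gaining. A next-day ranking could discard two candidates simply because of when you looked.

Image before injection and at 30 min, 6 h and 24 h. After alignment and intensity normalization, average a 0.3 mm cube in each candidate on both sides and divide by its 30 min value. Tabulate the two delayed ratios side by side. Neither is necessarily the peak, so don't treat the larger as connection strength.

Before spending an electrode on the locus coeruleus, consider that its early signal may come from leakage into the fourth ventricle. Compare unsmoothed images with baseline in the nucleus, the fluid and lining without known input, using a distant non-target region to gauge scatter. A rise in the nucleus alone makes leakage less likely. A rise in fluid or lining leaves the route unresolved.

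Shortlist regions that enhance at either time, and choose your two with support from anatomical tracing.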